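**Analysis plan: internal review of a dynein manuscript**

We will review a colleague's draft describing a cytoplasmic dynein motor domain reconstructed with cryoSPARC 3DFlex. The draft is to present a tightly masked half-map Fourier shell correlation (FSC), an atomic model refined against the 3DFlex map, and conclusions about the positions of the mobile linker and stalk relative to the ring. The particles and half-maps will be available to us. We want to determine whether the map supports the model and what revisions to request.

Approval of the model should wait until we have read the unmasked FSC and compared it with that of a conventional refinement. In some 3DFlex reconstructions, the masked curve looks sound while the unmasked one reveals spurious correlation at high resolution. The draft's figure alone therefore cannot tell us whether the coordinates risk being fitted to unreliable detail.

**Checks**

1. We will obtain a conventional focused refinement from exactly the same particles.
2. For both reconstructions, we will plot unmasked and tightly masked half-map FSCs as far as Nyquist.
3. We will look for a high-resolution plateau or rise present only in the unmasked 3DFlex curve, and record its onset.
4. We will compare the densities, concentrating on the linker and stalk. An affected map can still resolve mobile elements much better, so the curve alone is no reason to reject it.
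5. We will repeat these checks for any additional nucleotide state, since one reconstruction of a complex can be affected while another is not.

**Revisions to request**

If the unmasked curves are clean, we will endorse refinement against whichever map has the better density and ask that all four curves be shown.

If the feature appears only with 3DFlex, we will propose the following procedure. We will put it to the author as a sensible precaution whose benefit to the final coordinates should not be assumed.

1. Low-pass filter the 3DFlex map to a little coarser than the local resolution of the linker and stalk, leaving a wide margin from the onset. Local resolution of 7.5 Å and an onset of 4.5 Å would suit an 8.5 Å filter.
2. Fit only those elements into the filtered map, beginning with known or predicted structures.
3. Build the ring into the conventional map, and refine the entire model against that map.

In that case, we will recommend submission once the model is revised and the methods state which map supports each region.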